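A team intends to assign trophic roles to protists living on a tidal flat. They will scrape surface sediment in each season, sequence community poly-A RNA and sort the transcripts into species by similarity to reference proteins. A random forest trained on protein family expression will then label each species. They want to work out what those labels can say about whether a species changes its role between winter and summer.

Begin with how a label is made. Let B(s, D) be the transcripts assigned to species s by database D. For each sample and protein family f, the model's input is

x(f, s, D) = the summed expression of transcripts in B(s, D) that carry f.

The label is a function of these sums, so it can change with D while the sample stays the same. This does happen for some North Sea dinoflagellates classified with XGBoost, where a seasonal switch comes and goes with the reference. For a random forest on sediment protists, it remains a possibility that one run cannot exclude.

To isolate D, vary it alone. Choose two databases containing s, fix the reads, assembly, cutoff and forest, and compare labels wherever both profiles are classifiable.

Equal labels demonstrate stability across that pair. To probe their plausibility, compare them with known biology and summed expression for photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy. Since these sums also depend on B(s, D), they reveal contradictions without identifying the better database.

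The team should thus predict a change of role only when both binnings give it and the pathways concur, and otherwise report both label series as unresolved.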